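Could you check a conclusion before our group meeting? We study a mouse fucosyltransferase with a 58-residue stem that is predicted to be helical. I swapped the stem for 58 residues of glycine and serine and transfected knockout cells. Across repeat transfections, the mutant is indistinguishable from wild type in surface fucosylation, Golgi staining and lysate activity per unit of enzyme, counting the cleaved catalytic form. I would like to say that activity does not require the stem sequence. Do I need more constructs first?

You can make that claim with the constructs you have.

Extra linkers matter when a flexible replacement for a helix loses activity. At equal residue count, the flexible chain can stretch more than twice as far, so the loss might reflect geometry, and a version about half as long might work. Your replacement already performs like wild type, which leaves no loss to explain. One full rescue shows that the sequence is dispensable, and failure at some other length would not overturn it.

For the meeting, show cellular fucosylation beside the normalized activity, with the variation between transfections. Include the blot and point out that you counted the cleaved form, since omitting it could have inflated the activity. Then show the Golgi staining.

State that the native stem sequence is unnecessary for activity in transfected cells. Keep that qualification, because rescue may be weaker at endogenous expression. If anyone asks whether the stem affects lifetime or assembly, explain that those questions need a cycloheximide chase and co-immunoprecipitation, respectively.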